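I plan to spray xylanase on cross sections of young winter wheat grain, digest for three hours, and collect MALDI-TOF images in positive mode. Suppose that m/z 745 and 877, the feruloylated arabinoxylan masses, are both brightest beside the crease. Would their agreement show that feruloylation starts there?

Both assignments depend on peak position alone, and a detector adds together whatever it cannot separate. In scalp recordings of hearing, one response's harmonic can land precisely on another's frequency, which may explain why the latter measures larger.

Your two peaks can agree because they share a contaminant series. Acetylated oligomers at 743 and 875 each put an M+2 isotope on a target, so the bright patch could be acetylation misread as early ferulate.

Young wheat carries enough acetyl groups to obscure the real feruloylated signal, so add acetylxylan esterase to your xylanase. Pick one that leaves a feruloylated standard unharmed, and increase it until 743 and 875 disappear. Call the crease region enriched only if 745 and 877 still stand out there relative to the nonferuloylated oligomers.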